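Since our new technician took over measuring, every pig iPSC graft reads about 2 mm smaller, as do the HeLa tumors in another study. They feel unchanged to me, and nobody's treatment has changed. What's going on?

It's almost certainly a difference in caliper technique. The same drop in two unrelated studies, starting when the measurer changed, points to the measurement, especially as the masses feel the same.

Most likely, your new technician closes the jaws more firmly or includes less skin than the previous person. They may also be choosing different axes. The other possibility is the calipers themselves, if they're using another pair or zeroing with the jaws slightly open.

Check the zero and measure a rigid object of known size first, then reset or replace the calipers if they're off. Next, have the technician and the previous measurer, or you, each measure the same eight to ten tumors in one session without seeing each other's numbers. A consistent gap confirms the cause. Agree on one method, such as the longest axis and its perpendicular with the jaws just touching the skin, and repeat until you're within about 0.5 mm. If the previous measurer also gets the smaller readings on checked calipers, ultrasound can give you an independent size.

Mark the changeover date in both studies and keep the raw readings, reporting any correction separately. Do the comparison this week, because a 10 mm tumor read as 8 mm loses about half its calculated volume, and some animals could be closer to their humane endpoint than the records suggest.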